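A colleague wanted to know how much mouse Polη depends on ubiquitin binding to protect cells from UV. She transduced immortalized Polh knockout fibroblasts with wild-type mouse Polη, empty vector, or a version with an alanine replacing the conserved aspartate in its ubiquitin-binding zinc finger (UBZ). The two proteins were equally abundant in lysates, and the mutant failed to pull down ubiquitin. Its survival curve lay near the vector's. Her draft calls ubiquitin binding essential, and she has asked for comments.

The draft needs a construct that lacks the domain altogether. In human Polη, UBZ point mutants can accumulate poorly on chromatin and rescue much worse than a nuclear-targeted truncation with no UBZ. A damaged domain can thus cost more than an absent one, and neither a lysate blot nor a pull-down would reveal it.

First, align the mouse and human proteins and build the equivalent of human residues 1–511, adding a C-terminal nuclear localization signal to replace the one removed. Confirm that it folds and retains polymerase activity. Because it also loses the last PCNA-binding box, PIP2, make a full-length control mutated only there, which should rescue about normally.

Next, check whether PCNA binding conceals a UBZ contribution. Locate the counterparts of human PIP1, PIP3 and PIP2, near residues 443, 483 and 707, and change their conserved hydrophobic residues to alanine. Compare the full-length triple mutant with the truncation mutated in PIP1 and PIP3. Weaker rescue by the latter supports a role for the UBZ.

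Then fractionate every line, with and without UV. Extract with mild detergent, digest the pellet with micrococcal nuclease to release chromatin proteins, and blot whole-cell, soluble, chromatin and insoluble samples.

Finally, use stable pools with comparable expression to find D37, the dose leaving 37% survival. From those doses, calculate rescue lost as (wild type − construct)/(wild type − vector).

If her point mutant is scarce on chromatin and rescues worse than the truncation, the extra defect cannot be assigned to lost ubiquitin binding, since both proteins lack it. She should then report the truncation's loss relative to the PIP2 control. If the designs agree and both reach chromatin normally, her interpretation gains support.

The truncation removes other partner-binding and regulatory sites, so the estimate is approximate. The precedent comes from ectopic expression in transformed human fibroblasts, and these controls will show whether it holds in mouse cells.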